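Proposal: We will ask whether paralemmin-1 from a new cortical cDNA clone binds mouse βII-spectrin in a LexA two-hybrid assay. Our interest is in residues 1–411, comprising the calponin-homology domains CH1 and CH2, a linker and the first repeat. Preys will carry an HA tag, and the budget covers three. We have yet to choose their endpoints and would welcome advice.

Review: With so few fragments, it is tempting to let a domain diagram choose the ends. But a named unit can include a segment that suppresses the activity being sought, and every fragment keeping that unit inherits the problem. Receptors displayed on yeast offer a precedent: a short hydrophobic stretch within the annotated outer region can spoil display, probably through aggregation.

Here the troublesome passenger lies within CH2, so a tidy panel would understate binding and might miss it. Removing CH1 alone leaves the paralemmin-1 signal barely detectable. Removing the first CH2 helix as well makes it strong, probably by uncovering the site.

Please make 185–411, which intentionally begins within CH2, and 169–411, which restores the helix for comparison. Spend the third construct on 231–349, spanning the junction with the repeat. Score them across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, since weak and strong preys can look alike without it. Use the tag to confirm that weak preys are expressed.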